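Kidney chips are meant to tell us whether a compound injures human tubule cells, often through a marker called KIM-1 in the outflow. But cells must manufacture and shed that marker. Some compounds kill without raising it, possibly by reducing shedding, even while the positive control behaves beautifully.

Antibody staining for the copper pump ATP7A has a similar weakness. It works when the pump is concentrated in one compartment, so a plentiful but scattered variant seems to have vanished. Each signal depends on an event that need not accompany the thing we want to detect.

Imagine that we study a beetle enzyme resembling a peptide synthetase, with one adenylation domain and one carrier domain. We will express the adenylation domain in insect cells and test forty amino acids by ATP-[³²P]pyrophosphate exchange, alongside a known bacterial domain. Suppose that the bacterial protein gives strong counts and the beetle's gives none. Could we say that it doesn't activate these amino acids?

Find the additional event. For the chip it was shedding, for the stain it was concentration, and for us it is the back reaction that carries label into ATP. Our control, like the chip's, vouches only for things that behave as it does. Among fungal synthetases, a working domain can produce no exchange, probably because it scarcely goes backwards. We can only suspect this in a beetle, but if it applies, we would be dismissing a real enzyme.

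So check all forty by hydroxylamine trapping before you fault the protein or the panel. Only the forward reaction is needed. Incubate 10 µM enzyme with the substrates, ATP, magnesium and 150 mM hydroxylamine for 16 hours at 30 °C. After acidic ferric chloride, overlooked activity should raise absorbance at 540 nm above the controls. Confirm it by the mass of the loaded, carrier-bearing protein, using roughly two equivalents of amino acid and ATP, in case multiple additions mask the single-residue peak.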